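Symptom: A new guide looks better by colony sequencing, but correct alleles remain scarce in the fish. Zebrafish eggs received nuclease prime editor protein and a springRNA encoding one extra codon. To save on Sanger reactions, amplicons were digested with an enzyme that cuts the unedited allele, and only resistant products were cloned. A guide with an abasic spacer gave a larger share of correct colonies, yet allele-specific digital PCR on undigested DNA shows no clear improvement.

Likely cause: Both assays may be right. Digestion removes unedited alleles, so the colonies approximate precision, which is exact alleles divided by edited alleles. The spacer suppresses products containing copied scaffold and shrinks that denominator. In embryos, unlike cultured human cells, it does not detectably replace those products with exact insertions.

Check: Sequence undigested amplicons from about ten individual embryos per guide. Calculate yield as exact reads divided by all reads, including unedited ones, and rank the guides on that figure. A small spacer benefit remains possible because few loci have been examined, but do not plan on one.

Remedy: Switch to a pegRNA with a homology arm. Follow the scaffold with about 13 nt of homology template, the reverse complement of the codon, and a 10–13 nt primer-binding site. This can raise yield severalfold, probably because the arm aligns the junction that a springRNA leaves to end joining. Confirm the gain on undigested DNA before raising fish.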